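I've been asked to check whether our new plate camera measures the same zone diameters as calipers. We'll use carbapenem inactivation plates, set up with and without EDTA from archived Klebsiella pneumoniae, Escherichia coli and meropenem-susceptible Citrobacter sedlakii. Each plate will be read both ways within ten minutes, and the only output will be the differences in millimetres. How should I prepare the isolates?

The standard preparation packs live cells around a disk, which gives me pause. Weak hydrolysis can then clear the drug, and a chelator may rescue it merely by stalling the bacteria. C. sedlakii with just its serine enzyme SED-1 can mimic a metallo-β-lactamase producer, possibly in this way. Naming its enzyme class would take MICs, gene results, and inhibitor tests or sequencing.

But I'm not naming any enzyme. Camera and calipers will see the same zone, and its diameter is the same whatever produced it. The mimicry may well occur without affecting their agreement.

I'll use the ordinary method: a 1 µL loopful in 2 mL broth, with or without 5 mM EDTA, and four hours with a meropenem disk. Then I'll plate the disks on the indicator lawn, incubate overnight and compare the paired readings.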